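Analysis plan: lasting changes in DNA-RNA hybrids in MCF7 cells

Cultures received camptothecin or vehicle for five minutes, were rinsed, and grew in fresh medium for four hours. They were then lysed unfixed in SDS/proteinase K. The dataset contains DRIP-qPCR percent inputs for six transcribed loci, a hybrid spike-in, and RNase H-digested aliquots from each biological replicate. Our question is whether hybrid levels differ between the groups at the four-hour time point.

We will use the standard analysis, with no change to sample collection. Direct SDS lysis is a concern when topoisomerase I is still trapped on DNA, because denaturation leaves nicks that are thought to destabilize neighboring hybrids. Cells harvested straight out of camptothecin consequently need roughly 15 minutes without drug to reseal. Trapping reverses within minutes of washout, and our cultures spent four hours in fresh medium. That source of extraction loss was gone well before harvest, so a further incubation would serve no purpose.

For each sample, we will divide the percent input of each locus by that of the spike-in. We will then calculate the log2 treated-to-vehicle ratio within each replicate and report its mean and 95% confidence interval. Tests across the six loci will receive a Holm correction. Signals will be accepted as hybrids only where RNase H digestion reduces them to near background.

A log2 ratio close to zero with a narrow interval will be read as little or no difference at four hours. We will draw no conclusion about levels during the pulse.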